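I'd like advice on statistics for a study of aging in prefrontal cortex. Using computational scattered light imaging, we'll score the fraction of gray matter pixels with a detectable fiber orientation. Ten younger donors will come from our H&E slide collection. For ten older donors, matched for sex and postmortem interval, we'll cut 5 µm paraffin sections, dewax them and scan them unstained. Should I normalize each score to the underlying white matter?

Before choosing a denominator, notice that your groups reach the instrument in different physical states. How much a feature scatters depends on its refractive index relative to the material around it. Processing can thus move features across the detection threshold, and a count of detections will partly measure the processing.

Dewaxed, unstained cortex loses its orientations to noise, whereas stained cortex regains a portion. Your older donors would score low even if age did nothing, and you would infer fiber loss. White matter remains measurable either way, so dividing by it would leave the bias intact.

Recut both groups from their blocks and scan every section while it is still in paraffin. This stage yields a strong signal and gray matter orientations, probably through added index contrast, though the advantage hasn't been well quantified. Keep to 5 µm, dry below the wax's melting point, and set exposure on waxed tissue, holding it steady across angles. Inspect the cortical maps before any solvent is used. If the younger donors' blocks are gone, scan the older sections in wax, then stain them to match and compare only the stained scans, accepting reduced sensitivity. Otherwise, run your statistics on the paraffin scans alone.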